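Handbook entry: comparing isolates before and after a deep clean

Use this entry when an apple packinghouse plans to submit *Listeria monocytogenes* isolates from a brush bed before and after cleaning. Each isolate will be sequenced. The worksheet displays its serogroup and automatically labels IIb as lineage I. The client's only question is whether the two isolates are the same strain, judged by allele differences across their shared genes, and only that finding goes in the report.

A hasty lineage count can miscall a lineage III strain as lineage I when it carries the IIb marker ORF2819. This job asks only about strain identity, which that label cannot alter.

1. Check both assemblies, because missing loci can hide differences.
2. Call core-genome alleles with one scheme, so that the profiles are comparable.
3. Count differences at loci called in both, since this distance measures relatedness without using serogroup.
4. Apply the laboratory's usual matching threshold and report the result, with no extra lineage check.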